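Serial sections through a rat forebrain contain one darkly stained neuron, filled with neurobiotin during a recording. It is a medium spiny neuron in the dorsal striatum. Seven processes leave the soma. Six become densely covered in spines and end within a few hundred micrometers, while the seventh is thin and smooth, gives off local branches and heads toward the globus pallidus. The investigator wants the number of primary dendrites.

Tracer spreads through the cytoplasm into axons and dendrites alike, so staining reveals processes without identifying them. If P processes leave the soma and A of them are axonal, the number of primary dendrites is D = P − A, provided that none is ambiguous.

Finding one axon and counting the rest amounts to setting A = 1. The result is therefore too high by the true value of A minus one.

That error can arise in vasopressin magnocellular neurons, where limited evidence indicates that several axon-like processes may leave the soma or nearby dendrites. For those cells, A has to be established by following every process along its whole course.

This cell, however, is a striatal medium spiny neuron, a type with a single axon, and its six spiny processes are plainly dendrites. The local branches of the seventh are collaterals, which add nothing to the number of origins. Thus A = 1 and the error is zero.

The ordinary count applies, giving D = 7 − 1 = 6 primary dendrites.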